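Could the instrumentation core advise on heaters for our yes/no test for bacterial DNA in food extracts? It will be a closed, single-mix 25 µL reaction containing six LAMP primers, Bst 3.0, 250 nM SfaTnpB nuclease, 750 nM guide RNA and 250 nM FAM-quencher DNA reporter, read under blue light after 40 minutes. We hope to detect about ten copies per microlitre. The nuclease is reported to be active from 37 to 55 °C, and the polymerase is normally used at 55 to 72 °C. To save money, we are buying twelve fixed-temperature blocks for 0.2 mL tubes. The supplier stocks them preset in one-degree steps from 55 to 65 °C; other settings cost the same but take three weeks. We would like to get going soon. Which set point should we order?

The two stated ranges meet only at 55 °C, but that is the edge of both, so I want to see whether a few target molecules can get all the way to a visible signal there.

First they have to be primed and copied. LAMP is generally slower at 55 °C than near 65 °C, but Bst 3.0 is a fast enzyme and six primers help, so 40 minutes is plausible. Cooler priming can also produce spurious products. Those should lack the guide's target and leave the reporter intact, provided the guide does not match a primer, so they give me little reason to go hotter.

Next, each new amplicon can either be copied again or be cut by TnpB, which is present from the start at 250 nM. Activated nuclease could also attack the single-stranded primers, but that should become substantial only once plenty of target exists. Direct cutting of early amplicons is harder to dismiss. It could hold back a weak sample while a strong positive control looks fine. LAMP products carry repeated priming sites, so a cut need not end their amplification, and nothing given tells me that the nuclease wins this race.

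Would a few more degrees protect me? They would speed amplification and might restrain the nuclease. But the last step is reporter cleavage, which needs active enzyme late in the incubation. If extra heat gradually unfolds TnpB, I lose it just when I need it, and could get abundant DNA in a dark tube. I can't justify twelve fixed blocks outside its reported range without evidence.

The same objection reaches 55 °C itself. An enzyme can count as active there by cutting for a few minutes with target already supplied, while mine must last until a weak sample has been amplified. A block running slightly warm would leave no margin at all. So the overlap does not establish that any stocked setting works, and I have reason to give up some amplification speed.

Left to that argument, I might drop only two or three degrees. The real size of the drop comes from limited experimental evidence, and the specifications give no hint of it. With Bst 3.0 and SfaTnpB in one tube, reactions from about 54 °C upwards can make plenty of DNA without lighting up, while sensitivity is best near 46 to 48 °C. Modest amplification turns out to be enough for the reporter.

I would order 48 °C and accept the wait. Before sending the order, I would try spiked extracts at ten copies per microlitre alongside blanks for 40 minutes on a borrowed block at that setting, which also tests whether early cutting holds back weak samples. If they are faint, I would reduce primers and polymerase, which can inhibit this nuclease. I am fairly confident of the temperature, and less sure of the detection limit in food extracts.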